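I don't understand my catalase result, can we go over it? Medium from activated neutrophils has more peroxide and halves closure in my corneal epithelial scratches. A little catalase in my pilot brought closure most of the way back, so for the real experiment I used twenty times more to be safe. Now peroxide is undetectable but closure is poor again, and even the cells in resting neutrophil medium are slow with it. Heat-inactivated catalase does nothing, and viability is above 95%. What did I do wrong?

You probably used too much catalase. Epithelial cells need a little peroxide to signal migration, so removing the excess helps, but removing it all slows them. The slow resting medium control fits that, and the heat-inactivated result points to enzyme activity.

1. Titrate from zero through 0.3, 1, 3, 10 and 20 times your pilot dose in both media, measuring peroxide and closure.
2. Pick the lowest dose that brings peroxide near the resting level without slowing the resting control. Match by activity units if you change lots.
3. If high doses still leave doubt, desalt the stock to exclude a preservative such as thymol, which heating might drive off.

If the window is narrow, pretreat the medium with catalase immobilised on beads and remove them, sparing the cells' own peroxide.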